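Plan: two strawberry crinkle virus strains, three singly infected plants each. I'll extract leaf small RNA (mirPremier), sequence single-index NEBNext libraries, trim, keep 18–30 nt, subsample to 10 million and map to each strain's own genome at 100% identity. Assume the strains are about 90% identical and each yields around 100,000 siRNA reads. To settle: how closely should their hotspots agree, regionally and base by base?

Over a genome of roughly 14.5 kb, 100,000 reads is ample for locating strong hotspots. Could single-index misassignment manufacture agreement? With evenly scattered differences, only about 11% of 21-mers match both strains, so even 1% leakage contributes roughly 0.1% of mapped reads, which is too little to matter.

Regional abundance depends largely on genome organisation, transcript levels and base composition, which the strains should share. Individual peaks depend on Dicer cleavage, Argonaute loading and adapter ligation, all sensitive to the roughly two substitutions per siRNA.

Hotspot regions should therefore agree well, while exact peak positions and heights agree only partly, and less closely than among plants carrying the same strain.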